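Crystallography is meant to show how a compound sits in a protein. Yet supply a pure quinoline N-oxide, and the map may show its oxygen moved from nitrogen to carbon, probably by the X-rays themselves. You're looking at an isomer that you never added.

Peptide coupling is meant to attach a fragment whole. But activating certain sulfonyl-containing fragments can break them, possibly through loss of a proton from nitrogen, so that mainly the first residue attaches. The routine colour test still reports success. In both cases, the procedure has manufactured something that we might take for what we put in.

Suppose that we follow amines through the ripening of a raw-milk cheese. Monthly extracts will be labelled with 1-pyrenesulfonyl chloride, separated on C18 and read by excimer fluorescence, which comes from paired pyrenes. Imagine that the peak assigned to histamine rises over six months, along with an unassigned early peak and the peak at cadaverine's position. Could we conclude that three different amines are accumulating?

Between the cheese and the detector stands a reaction, and reactions can add variety that the sample never had. Histamine corresponds to the compound supplied, and labelling to the beam or the activator, though the mechanisms are different. One accumulating amine could account for all three rises, leaving us with an imaginary new metabolite and too much cadaverine.

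No analogy would give you the particulars. Fully labelled histamine can yield three well-spaced peaks, all showing excimer fluorescence and all doubly labelled by mass, while linear polyamines yield one apiece. Tautomerism of its ring probably contributes. Before concluding anything, label histamine alone, compare it with a reagent blank, and locate every peak that grows with concentration, confirming m/z 640 if you can. Adjust the gradient until the one just after cadaverine is resolved to at least 1.5. Then replot the ripening curves, using summed histamine areas for both calibrants and cheese.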